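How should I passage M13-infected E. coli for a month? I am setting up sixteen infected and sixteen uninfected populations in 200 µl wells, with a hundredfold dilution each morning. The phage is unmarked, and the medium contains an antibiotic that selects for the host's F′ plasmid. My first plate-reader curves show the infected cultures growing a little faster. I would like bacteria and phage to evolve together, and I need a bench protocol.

**Best answer:** Curves like yours come from recently infected cells, which hold dozens of phage genomes each. As infection becomes established, copy number and phage output fall, and phage-free daughters appear. This is the likely reason plain dilution can leave most populations without detectable phage within weeks, although host resistance may contribute. An initial growth benefit does not prevent it, and your antibiotic selects only for the receptor plasmid.

Supply a few susceptible cells at every transfer:

1. The evening before, start the uninfected ancestor in your experimental medium. Always use frozen stock so that this culture does not evolve.
2. In the morning, dilute it 1:100.
3. Put 196 µl of medium, 2 µl of the previous whole culture, and 2 µl of diluted ancestor into each new well.
4. Check the added fraction, f = A/(A + E), where A and E are the ancestral and transferred cell numbers, each found as volume times density. Similar undiluted densities give about 1%. Otherwise, adjust the ancestor's dilution.
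5. Give uninfected controls the same addition, since it introduces gene flow.

Then verify that it works:

6. Every five passages and at the end, filter a sample from every population, including controls to catch cross-contamination.
7. Spot 2 µl of filtrate on a 0.7% agar overlay seeded with susceptible ancestor and incubate. A turbid zone shows phage production, though not how many cells are infected.
8. Run PCR for phage genes on negative populations, since defective or integrated genomes may remain.
9. Test the evolved phage's effect on the ancestor, which it may harm even if its own hosts thrive.

Never score infection from the plate reader, because populations can stay fast after the phage becomes undetectable.

The minimum effective supplement is unknown, and 1% is not a proven optimum. It does leave your hosts far more room to evolve than replacing half of them daily would.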